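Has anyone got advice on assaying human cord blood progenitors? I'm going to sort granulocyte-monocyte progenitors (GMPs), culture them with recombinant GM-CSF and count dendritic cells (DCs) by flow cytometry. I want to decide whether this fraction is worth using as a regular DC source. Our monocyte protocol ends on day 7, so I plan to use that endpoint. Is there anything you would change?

I would add a day 21 count before judging the fraction. In C57BL/6 mouse cells grown with GM-CSF-conditioned medium, the harvest day depends on the progenitor. Monocyte-dendritic cell progenitors reach peak DC numbers within a week, whereas GMPs peak after the second week and look unproductive at the normal endpoint. That timing isn't established for human cells or purified GM-CSF, so check it in your own system.

Split one GMP sort into replicate wells with equal input. Harvest some on day 7. Maintain the others with half changes of fresh GM-CSF medium every three to four days, even if the first count is disappointing, and harvest them on day 21. Use the same human DC gates both times.

Compare absolute numbers of live GMP-derived DCs per well. Percentages can mislead you because the total number of cells changes as well.

If the late count is clearly higher, day 7 is too early for your cultures, and you should assess the fraction using the later harvest.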